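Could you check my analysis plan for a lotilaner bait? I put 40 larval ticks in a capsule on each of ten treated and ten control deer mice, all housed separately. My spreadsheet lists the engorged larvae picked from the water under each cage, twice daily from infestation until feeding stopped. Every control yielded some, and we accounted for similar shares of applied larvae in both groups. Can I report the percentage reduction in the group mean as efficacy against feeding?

A hasty assessment would mark your estimate down as inflated, and that would be a mistake. Such inflation arises when feeding is inferred from changes in attached larvae, because overlooked feeders leave uncounted. Your numbers come from engorged larvae collected beneath each mouse, so they measure completed meals directly.

Go ahead as planned. Total the collections for each animal, find the control mean C and treated mean T, and report 100 × (C − T) / C. Base the uncertainty on mice as replicates, and say how many treated mice yielded any engorged larvae.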